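To a genomicist, it seems safe to suppose that correcting an exon's signal for its gene's signal cancels out expression. Yet pairing two algorithms, PLIER for exons and IterPLIER for genes, overcorrects. Exons in genes that are turned down then appear to be spliced in more often.

A yeast repair assay has a related weakness. It divides colonies from cut DNA by colonies from a circular control, but controls bearing telomere repeats can fail in Pif1 mutants, probably because of those repeats, flattering the mutants' repair. In each case, the correction itself creates the finding.

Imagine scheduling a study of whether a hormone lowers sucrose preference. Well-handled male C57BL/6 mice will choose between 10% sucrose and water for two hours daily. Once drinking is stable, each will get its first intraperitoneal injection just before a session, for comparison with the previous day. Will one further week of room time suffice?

Preference also contains a correction, for total drinking, and a swelling divisor pulls any score down. Here the unreliable component is water. An unfamiliar injection, even saline, can boost water drinking, probably through stress, with sucrose almost unaffected. The hormone could be credited with the needle's effect.

Since water cannot be dropped from the choice, book about two weeks of preparation. Follow three or four uninjected sessions with saline injections on consecutive days, weekends included. Schedule the hormone, alongside a saline group, only after water intake on injected days returns to its earlier range.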